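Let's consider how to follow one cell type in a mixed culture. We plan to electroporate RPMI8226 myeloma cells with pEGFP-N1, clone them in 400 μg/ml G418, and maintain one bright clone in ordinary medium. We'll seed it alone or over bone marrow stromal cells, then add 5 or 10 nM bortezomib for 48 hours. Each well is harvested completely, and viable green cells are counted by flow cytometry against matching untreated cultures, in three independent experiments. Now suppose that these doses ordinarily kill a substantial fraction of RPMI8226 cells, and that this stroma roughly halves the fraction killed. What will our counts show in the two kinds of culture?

EGFP expressed from pEGFP-N1 is a soluble protein that marks intact myeloma cells and leaks away when their membranes fail. Stromal cells lack it, so viable green events count surviving myeloma cells in either culture. Harvesting each well completely includes those attached to the stroma, and dividing by the matching untreated count allows for any effect of stroma on baseline growth.

We might wonder whether making so much foreign protein changes the clone's sensitivity to a proteasome inhibitor. To spoil the comparison, it would have to shift sensitivity so far that both doses killed almost everything or almost nothing. EGFP, however, is stable and slowly degraded, so it should add little proteasome load in cells already producing abundant immunoglobulin light chain. A single clone may differ somewhat from its parent line, but we use the same clone with and without stroma, so any modest shift is shared.

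We therefore expect bortezomib to reduce viable green counts in both cultures, more at 10 nM than at 5 nM, with a clearly larger fraction surviving on stroma. For illustration, if 5 nM leaves 60% of the untreated count in cells grown alone, it will leave about 80% on stroma. If 10 nM leaves 30% alone, it will leave about 65% on stroma. Our counts will show the protection as a rough halving of cell loss at each dose.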